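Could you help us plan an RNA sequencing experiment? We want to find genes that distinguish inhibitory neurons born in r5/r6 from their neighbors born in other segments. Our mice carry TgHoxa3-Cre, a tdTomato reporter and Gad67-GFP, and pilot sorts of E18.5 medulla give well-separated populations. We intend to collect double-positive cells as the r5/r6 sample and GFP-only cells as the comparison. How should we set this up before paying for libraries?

Define your two pools with MafB-Cre, and validate it before sorting. It recombines across r5 and all of r6. TgHoxa3-Cre omits caudal r6, so any inhibitory neurons from there would enter your comparison tube. Real differences could be diluted, and genes peculiar to caudal r6 would appear to mark an outside origin. Deeper sequencing cannot repair that.

1. Set up separate tdTomato crosses for both lines and for the r3/r5 driver Egr2-Cre.

2. Section stage-matched embryos near E11.5 and measure how far labeling continues behind the Egr2-Cre r5 stripe. Support for the exact limits is slim, so confirm them on your background.

3. In the area you will dissect, divide red GFP-positive cells by total GFP-positive cells for every animal. Assign groups marked in all crosses to r5, those lacking only Egr2-Cre label to rostral r6, and those unique to MafB-Cre provisionally to caudal r6.

4. Stain for Cre at later stages, since MafB expression in differentiated neurons could contaminate the red pool. Keep the GFP gate strict to exclude microglia.

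Order libraries once these checks pass.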